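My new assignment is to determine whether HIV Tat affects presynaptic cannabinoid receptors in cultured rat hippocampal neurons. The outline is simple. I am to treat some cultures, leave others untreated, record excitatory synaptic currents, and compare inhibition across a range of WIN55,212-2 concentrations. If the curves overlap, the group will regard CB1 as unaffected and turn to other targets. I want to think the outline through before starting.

The only agonist in the outline is WIN, and that is the one known to miss a Tat deficit at these synapses. A day's exposure to at least one preparation of Tat takes away most of the THC response and shifts the 2-AG curve roughly fourfold to the right, yet the WIN curves overlap. Spare receptors may explain this, but I don't need to settle the mechanism to see that we could drop CB1 by mistake.

What happens elsewhere isn't consistent, so I want an answer from our own incubator. I'll take treated and untreated sister cultures and stimulate them all at 0.1 Hz. THC goes on at 1 µM. WIN and 2-AG go on at whatever gives half-maximal inhibition in our controls, which I'll look for around 8 nM and 0.4 µM. Saturating 2-AG would risk hiding the difference.

If the three drugs tell the same story, WIN isn't concealing anything here. If WIN alone looks normal, or just one of the others weakens, I'll follow up with full curves. CB1 stays on our list until 2-AG and THC have both come out normal.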